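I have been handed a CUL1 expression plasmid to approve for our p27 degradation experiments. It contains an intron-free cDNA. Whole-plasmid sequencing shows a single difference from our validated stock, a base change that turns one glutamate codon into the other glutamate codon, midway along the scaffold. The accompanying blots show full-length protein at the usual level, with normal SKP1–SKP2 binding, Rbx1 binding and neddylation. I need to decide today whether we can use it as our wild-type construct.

When would these blots be too little? They would be if an amino acid had changed. Even a conservative replacement outside known interfaces may weaken the adaptor's binding to substrate while assembly looks normal. I would then want to measure that binding and see whether carrier cells still respond to ligase depletion.

Here, though, both codons specify glutamate, so the protein is wild type. There is no altered scaffold to disturb p27 recruitment, and the blots already cover expression. I will record the silent change and approve the plasmid without extra assays.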